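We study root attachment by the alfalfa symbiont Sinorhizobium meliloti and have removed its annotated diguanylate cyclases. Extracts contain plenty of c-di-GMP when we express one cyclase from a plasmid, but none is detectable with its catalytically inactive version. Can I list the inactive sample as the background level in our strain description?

Measure the deletion strain with empty vector and list that value. Inactive cyclase can push a near-wild-type pool below detection, so your sample may understate the background. Run both constructs and empty-vector wild type alongside it, matching inducer, antibiotics and growth phase. Subtract the deletion strain's empty-vector value to get each construct's effect, treating nondetects as upper bounds. If c-di-GMP remains, inspect pseudogenes, since catalytic domains downstream of premature stops can still work. Evidence is limited and labs disagree, so check both possibilities in your symbiont.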